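The DNA of phage T4 carries glucose on its modified cytosines. These sugars probably interfere with the fluorescent dye used to measure DNA, since stocks read low against ordinary standards. More generally, a weak signal can reflect a different form of a substance as easily as a smaller amount.

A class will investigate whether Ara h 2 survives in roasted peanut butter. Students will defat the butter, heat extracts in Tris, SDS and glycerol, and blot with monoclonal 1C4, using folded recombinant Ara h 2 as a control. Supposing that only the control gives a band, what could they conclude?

Once again the standard and the sample are different forms, and a detector's response to one guarantees nothing about the other.

- The dye corresponds to 1C4.
- Ordinary DNA corresponds to the recombinant control.
- T4 DNA corresponds to the peanut protein.
- "The stock is dilute" corresponds to "processing destroyed the allergen".

The match does not implicate sugars in the blot, where the cause is unknown.

The class could conclude only that the antibody detected nothing under these conditions. Their buffer lacks reductant, and 1C4 can miss unreduced Ara h 2 from roasted peanuts while recognising unreduced recombinant. They should heat the extracts with 75 mM DTT for 10 minutes at 95 °C and stain a duplicate gel to check extraction. Antibody bands near 16–18 kDa after reduction would support the protein's survival.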